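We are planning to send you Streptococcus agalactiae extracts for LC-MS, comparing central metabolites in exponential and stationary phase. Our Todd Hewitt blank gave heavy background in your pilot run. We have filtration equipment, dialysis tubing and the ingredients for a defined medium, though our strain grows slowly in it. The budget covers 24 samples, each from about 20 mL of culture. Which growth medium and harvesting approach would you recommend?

I would use the defined medium and harvest by rapid filtration. Slow growth is acceptable if it is reproducible, whereas Todd Hewitt dialysate retains the small molecules that cause the background. Run a growth curve first. If growth is too poor, try fresh cysteine and vitamins, then 1 to 5% Todd Hewitt by volume, and send us that blank to check.

Preculture in Todd Hewitt, wash twice in defined medium and inoculate at about OD600 0.05. Avoid adaptation passages, which can quickly select mutants of the fatty acid synthesis repressor FabT and so might alter your metabolite profiles. This may depend on strain and recipe, so Sanger sequence fabT from the inocula and harvested populations, looking for mixed peaks.

Sample at mid-exponential phase and about two hours into the plateau. Collect equal biomass, around 5 mL at OD600 1 or 17 mL at 0.3, on a 47 mm, 0.45 µm nylon filter. Rinse for a few seconds with warm isotonic ammonium acetate, then plunge the filter into 2 mL of 40:40:20 acetonitrile, methanol and water at −20°C. Aim for under 30 seconds overall, since central metabolites turn over quickly, and reduce the volume if filters clog. Bead beat cold, centrifuge, store the supernatant at −80°C and ship on dry ice, after validating that extracts contain no viable cells.

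Allocate the 24 samples to eight cultures sampled in both phases, three medium-only filter blanks, two spent media (one per phase) and three pilot extracts. Send the pilots first so we can check signal and background.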